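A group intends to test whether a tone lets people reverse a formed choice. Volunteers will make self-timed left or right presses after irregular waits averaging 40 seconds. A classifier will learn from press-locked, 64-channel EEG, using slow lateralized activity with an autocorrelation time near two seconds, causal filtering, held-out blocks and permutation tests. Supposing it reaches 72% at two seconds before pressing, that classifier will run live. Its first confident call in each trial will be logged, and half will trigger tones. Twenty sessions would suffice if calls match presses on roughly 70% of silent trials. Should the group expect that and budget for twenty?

The 72% figure would describe windows selected because a press followed two seconds later. Causal filtering keeps later movement signals from leaking into those windows, while held-out blocks and permutation tests guard against overfitting and luck. The accuracy could thus be entirely real. The live classifier, though, will not know when a press is two seconds away, and must judge the whole wait.

With an autocorrelation time near two seconds, a 40-second wait offers something like ten to twenty roughly independent looks at the signal. Most probably come before any hand has been chosen, yet a classifier trained only on left versus right will still read background lateralization as one or the other. If each of fifteen early looks had just a 10% chance of crossing the confidence threshold, about 80% of trials would produce a premature call. Such calls would usually precede the press by many autocorrelation times and should match it about half the time. Even with the remaining calls 72% correct, overall agreement would be near 54%.

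An early, lasting hand preference could improve this, but accuracy at two seconds does not establish one. A stricter threshold is no assured remedy either, since 72% accuracy implies a modest signal relative to the background, and real preparation would often be missed too. The damage would extend to interpretation, because a tone delivered before a choice exists cannot test its reversal, however many sessions are run.

The group should not expect 70% or commit to twenty sessions yet. It should first replay continuous held-out training recordings through the exact first-call rule, measuring how often calls occur, how far they precede the press and how often they match. If enough calls fall shortly before pressing and agreement is near 70%, twenty sessions is justified. If they scatter through the wait at near-chance accuracy, as seems likelier, the trigger needs redesigning to detect an approaching movement before any tone sessions are funded.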